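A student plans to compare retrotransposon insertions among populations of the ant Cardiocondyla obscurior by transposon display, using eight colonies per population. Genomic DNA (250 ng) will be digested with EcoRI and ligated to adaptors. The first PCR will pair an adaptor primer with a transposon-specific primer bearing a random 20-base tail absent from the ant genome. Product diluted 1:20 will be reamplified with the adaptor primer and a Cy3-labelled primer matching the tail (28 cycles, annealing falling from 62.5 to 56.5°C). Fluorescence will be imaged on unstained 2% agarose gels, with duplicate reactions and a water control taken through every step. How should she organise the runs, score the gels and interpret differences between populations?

She should mix populations across PCR batches and gels, running duplicates beside a ladder with identical imaging settings. Provided the water control is blank, she should score bands appearing in both duplicates as present or absent by size, then compare band frequencies and sharing within and between populations, treating colonies as replicates. Consistent differences indicate insertion polymorphism, although restriction-site variation can also alter individual bands.

Mispriming by the Cy3 primer is unlikely to contribute. Its sequence is absent from the genome, annealing starts stringently, and the diluted genomic DNA is vastly outnumbered by first-round products carrying a perfect match. Fluorescent bands can therefore be read as transposon-flanking fragments.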